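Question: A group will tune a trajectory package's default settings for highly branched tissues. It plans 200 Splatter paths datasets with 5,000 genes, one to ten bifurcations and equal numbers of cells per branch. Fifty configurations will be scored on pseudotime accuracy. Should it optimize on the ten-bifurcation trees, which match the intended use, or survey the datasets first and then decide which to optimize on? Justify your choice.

Model answer: The plan treats the generator's labels as the truth about its output. Yet turning up a simulator's difficulty can also weaken the agreement between labels and data, if nothing enforces that agreement. An optimizer will adapt to whatever earns marks, including such defects.

In this case, the largest trees are the likeliest to have tips and branchpoints lying beside unrelated segments. Whole methods differ greatly in sensitivity to this, so configurations may differ too. The group risks shipping defaults chosen for ignoring accidental contacts, while rejecting settings that order properly diverging lineages better.

It should survey first. Splatter changes expression from one waypoint to the next without ensuring that branches move apart, so short-circuits are confounded with bifurcation count. A reasonable, unvalidated measure is the fraction of nearest-neighbour edges connecting branches without a shared branchpoint. This should be computed in normalized expression and in each embedding, because keeping only two or three dimensions can create overlaps of its own. Plotting it against bifurcations shows where short-circuits are rare, and tuning should be limited to those levels. Finally, the group should repeat the comparison on large, similarly checked trees from another simulator, and claim suitability for complex tissues only if the chosen settings keep their advantage.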